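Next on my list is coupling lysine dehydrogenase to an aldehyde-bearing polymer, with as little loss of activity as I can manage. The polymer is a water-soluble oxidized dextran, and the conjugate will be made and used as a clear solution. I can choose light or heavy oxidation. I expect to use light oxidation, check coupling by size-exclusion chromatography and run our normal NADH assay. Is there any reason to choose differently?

Activity after coupling reflects both the bonds an enzyme forms and the surroundings it ends up in. On solid lignin, this dehydrogenase recovers far less activity with sparse aldehydes than with dense ones, possibly because of hydrophobic contact or differences in porosity.

My dextran is hydrophilic and dissolved. It offers neither a hydrophobic surface nor particle pores, so neither explanation applies. That leaves the ordinary concern that many attachment points distort a protein. I will use the lightly oxidized dextran and run the chromatography and assay as planned.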